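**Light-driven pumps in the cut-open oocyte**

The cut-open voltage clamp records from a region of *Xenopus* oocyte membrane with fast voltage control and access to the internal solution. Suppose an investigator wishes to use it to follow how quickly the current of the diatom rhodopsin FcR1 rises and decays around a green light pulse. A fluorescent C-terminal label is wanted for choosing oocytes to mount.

Place the Kir2.1 Golgi trafficking signal between FcR1 and eYFP, and add an N-terminal targeting leader. Direct attachment of eYFP suppresses the pump's current in oocytes, severely or completely, and a faster clamp cannot recover it. The tag is thought either to hinder pumping or to lower the amount of protein at the surface. Omitting it is insufficient, since unmodified FcR1 often gives no detectable response.

The most effective construct begins with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit and residues 1–10 of *Coccomyxa subellipsoidea* rhodopsin. These are followed by FcR1 lacking its first 27 residues, the trafficking signal, eYFP and the Kir2.1 ER export signal.

Before collecting kinetics, compare it in one batch with untagged and directly tagged versions bearing the same leader, and with a known pump. Use 30 ng of cRNA, two to three days in 1 µM all-trans-retinal, and light near 530 nm. When the Kir2.1 construct consistently gives more current than the direct fusion, adopt it for the kinetic measurements.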